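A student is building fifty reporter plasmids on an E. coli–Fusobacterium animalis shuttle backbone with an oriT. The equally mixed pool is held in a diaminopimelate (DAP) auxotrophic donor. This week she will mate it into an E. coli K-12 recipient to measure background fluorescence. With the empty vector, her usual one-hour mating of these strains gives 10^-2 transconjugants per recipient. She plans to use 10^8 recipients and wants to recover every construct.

Question 1. Does her recipient need any special preparation?

Answer. It does not. Preparation matters when many independent transconjugants are needed in F. animalis, where untreated efficiency is only 10^-8 to 10^-7. There, one scales up the culture, exposes the recipient to 12% ethanol for 15 minutes and washes it before mixing. That may give around four times the efficiency, while 42°C heat offers no dependable gain, though the evidence extends to only one strain. Her backbone can replicate in F. animalis, but this week's recipient is E. coli, which already accepts it readily. Stressing these cells would add work and could cost viability.

Question 2. Is the planned mating large enough?

Answer. Yes, it is far larger than necessary. To recover all k equally abundant constructs with 95% probability, she needs about k × ln(20k) independent transconjugants. For fifty, that is 50 × ln(1,000), or about 345. Her expected yield is 10^8 × 10^-2, or one million. This margin of nearly three thousandfold easily absorbs moderate pool imbalance and the few siblings that arise during a short mating.

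Question 3. What should she do at the bench?

Answer. She should follow her ordinary procedure. She grows the donor with DAP and the plasmid's antibiotic, and grows the recipient without that antibiotic. She washes both in antibiotic-free medium, mixes them, spots them on LB agar with DAP and incubates for one hour at 37°C. Next, she resuspends and washes the cells and spreads them on selective agar lacking DAP, plating each parent separately as a control. Dilution plates let her confirm the yield. Finally, she pools several thousand colonies and sequences the inserts to check that all fifty are present before measuring fluorescence.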